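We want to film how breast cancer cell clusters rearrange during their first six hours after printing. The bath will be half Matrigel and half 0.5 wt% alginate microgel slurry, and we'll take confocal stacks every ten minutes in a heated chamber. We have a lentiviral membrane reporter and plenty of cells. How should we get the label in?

Best answer: With a composite bath, it's worth asking whether rules learned from the separate ingredients still hold, because mixing can change what penetrates. Yours is such a case. Set Matrigel nearly abolishes transduction, yet this blend lets vector from the medium label most organoids, approaching 90%.

To benefit, though, you need time after setting for the vector to enter, integrate and produce visible protein. That takes a day or more, and your film ends at six hours. However freely vector crosses the gel, it can't change your choice.

Label beforehand in the ordinary way. Transduce in suspension, allow several days for expression, and select or sort the bright cells. Form your clusters from those, print them, set the bath at 37 °C for 5–10 minutes, and start filming.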